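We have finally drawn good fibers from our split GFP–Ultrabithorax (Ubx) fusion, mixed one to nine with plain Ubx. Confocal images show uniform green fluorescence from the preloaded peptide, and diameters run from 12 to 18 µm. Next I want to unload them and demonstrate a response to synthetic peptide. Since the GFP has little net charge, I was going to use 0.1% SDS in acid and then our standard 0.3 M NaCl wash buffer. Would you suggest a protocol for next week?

Raise the NaCl to 1.25 M for stripping and refolding. Net charge is misleading here, because the empty pocket has a negative border that seems to latch onto positive Ubx and exclude new peptide. SDS alone will not prevent this. You need roughly 1.0–1.25 M salt, since binding stays blocked at 0.5 M and background swamps the response at 1.5 M.

Move the fibers through four 10-minute baths, all based on 50 mM Tris and 50 mM NaH2PO4. The first is pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol. The second is pH 8.75 with, deliberately, only 0.3 M NaCl. The third is pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. The fourth matches the third but has 20 mM imidazole.

Finish overnight at 25°C in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, with or without 120 µM peptide. Expect roughly threefold contrast. The supporting evidence is slim, so bracket the salt concentration on spare fibers and keep whichever separates the two groups best.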